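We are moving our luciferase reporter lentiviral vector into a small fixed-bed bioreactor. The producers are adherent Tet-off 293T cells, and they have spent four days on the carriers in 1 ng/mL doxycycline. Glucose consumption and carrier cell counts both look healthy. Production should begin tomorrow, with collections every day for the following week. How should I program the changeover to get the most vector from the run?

Program one gentle drain and an immediate, slow refill with warm doxycycline-free medium, with no rinse cycle. At your dose, dilution is enough to induce. Discard and replace the medium at 24 hours, then collect daily from 48 hours.

Flushing the bed can give an impressive early peak that falls away sharply, whereas unwashed beds tend to produce more steadily. Cell disturbance may contribute, though detachment cannot explain everything. Score the run by adding up titer × volume across all collections. Bioreactor evidence is sparse, so use matched runs if you need to know the gain.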